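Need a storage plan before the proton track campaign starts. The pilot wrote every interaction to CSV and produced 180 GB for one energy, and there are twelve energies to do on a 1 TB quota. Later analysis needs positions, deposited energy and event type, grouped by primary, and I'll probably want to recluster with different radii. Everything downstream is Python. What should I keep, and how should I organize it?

Keep every energy deposit, unclustered, in Parquet with zstd compression. That lets you recluster at any radius, and should bring 2.2 TB of CSV within quota.

- Store the primary ID as uint32, positions and deposited energy as float32, and event type as uint8, giving 21 bytes per row before compression. Use float64 for coordinates much beyond a millimetre, where float32 resolves only about 0.1 nm.
- Drop transport steps and elastic collisions that deposit nothing, which often dominate the row count.
- Use one directory per energy, with files of roughly 500 MB, sorted by primary and never splitting one across files.
- Keep a table of all primaries, including those with no deposits, so normalization stays correct. Save seeds, physics settings and code version alongside it.

Convert the pilot first, streaming it through PyArrow, and check that energy totals and cluster counts per primary match. Aim for at most 60 GB per energy, leaving 280 GB of working space. Size each energy with about 100 primaries, since interaction counts vary considerably.

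If the simulator only writes CSV, have each batch convert, verify and delete its own output. HDF5 with an index of primary offsets is better if you mostly fetch individual tracks. If space is still short, archive finished energies elsewhere rather than thinning events, which biases clustering.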